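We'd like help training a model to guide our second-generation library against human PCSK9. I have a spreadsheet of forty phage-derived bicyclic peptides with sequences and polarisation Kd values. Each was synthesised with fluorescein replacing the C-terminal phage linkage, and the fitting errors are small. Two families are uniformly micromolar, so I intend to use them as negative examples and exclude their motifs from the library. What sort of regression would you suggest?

Each number in your spreadsheet comes from a peptide, a linker and a dye binding as one molecule. Fluorescein can impair binding even where phage was tolerated, enough to turn nanomolar into micromolar. Relatives might share that penalty, so your model could learn dye tolerance and exclude your best motifs.

Validate the affinities before fitting anything:

1. Remake members of every family without a label, starting with your two negative families. Add N-terminally labelled versions to see whether position matters.
2. Measure the unlabelled peptides by surface plasmon resonance and compare them with the spreadsheet.
3. Where values disagree by more than a few-fold, remeasure that family's remaining members unlabelled and replace their entries.
4. Accept a peptide as a negative only when its unlabelled form is weak. Mark other weak entries as unresolved, and keep their motifs in the library.

There is too little evidence to predict which families will be affected, so apply no blanket correction. Once the values are checked, ridge regression on log Kd is a sensible start.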